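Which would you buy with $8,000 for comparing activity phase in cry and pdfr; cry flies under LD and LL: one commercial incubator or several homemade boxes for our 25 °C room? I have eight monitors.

I would build four boxes holding two monitors each. Your room already controls temperature, and separate boxes let you run LD and three LL intensities simultaneously. That matters because pdfr; cry flies can peak hours later than cry in dim LL yet match them in bright LL. Expect roughly $300 to $500 each, including dimmable white LEDs, a timer, a fan, light-baffled vents and a light and temperature logger.

The main risk is lamp heat creating a temperature cycle, so mount the drivers outside, run the fans continuously, and check that temperature differs by less than about 0.5 °C between lights on and off and between boxes. Entrain all boxes identically, then use about 30, 300 and 1,000 lux at the tubes for LL. Put both genotypes in every box, and swap schedules between runs.

Log the room for a week first. Buy the incubator instead if it swings by more than about 1 °C daily or you need other temperatures.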